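Anyone mapping how a receptor is cleared from the cell surface might take a blocking point mutation as proof that its membrane helix has an essential sequence. Nevertheless, replacing that entire helix with valines can leave clearance intact. Why the smaller change interferes is unknown.

Similarly, deleting a known binding domain ought to reduce the partner recovered with talin, a protein that folds shut on itself. Recovery can instead rise, possibly because other sites become accessible. In neither case does function decline steadily with the amount altered.

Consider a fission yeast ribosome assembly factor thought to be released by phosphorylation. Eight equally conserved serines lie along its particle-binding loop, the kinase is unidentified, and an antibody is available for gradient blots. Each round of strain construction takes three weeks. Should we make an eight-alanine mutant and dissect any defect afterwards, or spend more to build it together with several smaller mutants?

The first route makes the largest alteration a gate for all the others. Such a gate fails if extensive change removes a restraint on the activity being scored. The eight-alanine loop could behave like the valine helix, working where lesser variants fail, and like shortened talin, it might have lost a restraint, here its hold on the particle. The project would then stop at a false negative.

In one yeast assembly factor, complete alanine substitution masks the release defect of a subset, probably by loosening binding. Whether this factor does likewise needs testing, so take the second route. Normally the kinase-consensus serines would form the first subset. Since none stands out, mutate serines one to four, five to eight, and three to six, alongside all eight. Compare growth and gradient distribution with wild type, and investigate the most strongly retained protein, however few substitutions it carries.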